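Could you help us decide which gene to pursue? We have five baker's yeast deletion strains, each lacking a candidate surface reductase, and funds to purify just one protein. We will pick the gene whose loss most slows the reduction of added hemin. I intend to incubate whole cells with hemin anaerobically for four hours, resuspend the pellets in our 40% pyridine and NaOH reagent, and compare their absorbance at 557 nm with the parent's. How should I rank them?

Change the extraction before ranking anything. On cells, 40% pyridine makes the ferrous signal keep rising, probably by spilling internal reductants. A mutant with little surface activity could then look normal, and you might purify the wrong protein.

1. Sample every strain at several times, including zero. Stay anaerobic and leave out ferricyanide.
2. Release the bound heme with 600 µL of **10% pyridine in 0.2 M NaOH, allowing just 1–2 minutes**, and spin at top speed. Do not use beads or sonication.
3. Transfer 500 µL away from the cells. Only now raise pyridine to 20%, by adding 125 µL phosphate-buffered saline and 375 µL of 40% pyridine in 0.2 M NaOH.
4. Take four scans of the sealed sample within 15 minutes. Support for this pyridine level is slim, so check every mutant. Upward drift suggests leakage, and downward drift suggests oxygen.
5. Add dithionite last, and express the earlier corrected A557 as a percentage of the final one.

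Rank strains by the slope of that percentage over incubation time, since some heme appears reduced from the outset. Pursue the deletion that reproducibly lowers the slope most at equal cell numbers.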